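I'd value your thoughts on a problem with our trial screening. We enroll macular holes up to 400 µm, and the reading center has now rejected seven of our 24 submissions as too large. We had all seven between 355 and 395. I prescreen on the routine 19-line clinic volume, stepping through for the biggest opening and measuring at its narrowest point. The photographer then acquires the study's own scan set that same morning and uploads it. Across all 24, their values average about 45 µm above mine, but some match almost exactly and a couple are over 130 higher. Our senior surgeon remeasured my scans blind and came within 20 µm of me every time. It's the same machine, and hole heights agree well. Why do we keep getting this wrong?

Your 19-line volume is most likely missing the hole's widest axis, its center, or both. Minimum linear diameter is the narrowest gap in the widest meridian, and holes are often oval and can point any way, so horizontal scans tend to read small. Your lines are also typically around 240 µm apart, so the nearest can be 120 µm off center, where a true 400 µm round opening measures only 320. A central hit on a round or horizontally oriented hole matches the reading center, which fits your pattern. Your surgeon agrees because you both measured the same slices.

To confirm it, check whether the study set includes radial scans, and measure it yourself for the seven rejections and a few close matches.

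- If you match only on certain radial lines, it's the direction, which denser horizontal lines won't fix. Prescreen with the study pattern, or about 24 radial lines centered on the hole, using the widest meridian unless their protocol specifies otherwise.
- If you match on their horizontal scans and that's what they grade, it's the centering. Use the study pattern or a dense central volume at about 30 µm spacing or less.
- If you still read lower on the identical image, ask for their annotated frames and compare caliper placement and scaling.

Treat raster readings above about 355 µm as probably too large, but don't just add 45 µm to decide eligibility, because the error varies too much between eyes. Have the photographer's scan measured before upload for every plausible candidate, since even a 270 µm reading could be ineligible. Holes near the limit can still go either way, so warn those patients.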